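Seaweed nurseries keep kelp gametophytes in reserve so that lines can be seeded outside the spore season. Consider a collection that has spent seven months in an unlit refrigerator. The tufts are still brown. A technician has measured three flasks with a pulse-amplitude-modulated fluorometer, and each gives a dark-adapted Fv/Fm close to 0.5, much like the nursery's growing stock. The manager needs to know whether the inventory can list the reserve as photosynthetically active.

Run a rapid light curve before making that entry. Fv/Fm gives the potential efficiency of whatever photosystem II still fluoresces, and it does not test whether electrons keep flowing under illumination. Long-stored algae can retain a ratio near 0.5 with no measurable electron transport. All three flasks could be in that state, so their agreement settles nothing.

1. Dark-adapt each sample for the same period, at least five minutes. Record minimum fluorescence, Fo, and maximum fluorescence, Fm. Then Fv/Fm = (Fm − Fo)/Fm.
2. Expose that sample to increasing light, for example in nine 20-second steps. Choose a range that saturates the growing gametophytes.
3. At each irradiance E, record fluorescence F and the maximum during a saturating pulse, Fm′. Calculate the yield Y = (Fm′ − F)/Fm′ and the relative electron transport rate, rETR = 0.5 × Y × E. The factor 0.5 assumes that the two photosystems share light equally.
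4. If there is a response, fit rETR = E/(aE² + bE + c), calculate rETRmax = 1/(b + 2√(ac)), and compare it with any pre-storage value. If there is none, verify the instrument with a filtered blank and growing stock, then record transport as undetectable.
5. Count pigmented and unpigmented cells, noting collapse and fungal parasites such as chytrids. This is only a cross-check, since brown cells may also lack transport.

List a flask as active only if transport is measurable. Until the curve is run, the inventory should say only that variable fluorescence persists.

Do not discard a flask because its curve is flat. It may be dormant, so restore favourable conditions and repeat the curves for a week or longer. How readily the two measures separate in kelp is uncertain. You can find out by measuring both when the next batch enters storage and at every inspection, initially weekly.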